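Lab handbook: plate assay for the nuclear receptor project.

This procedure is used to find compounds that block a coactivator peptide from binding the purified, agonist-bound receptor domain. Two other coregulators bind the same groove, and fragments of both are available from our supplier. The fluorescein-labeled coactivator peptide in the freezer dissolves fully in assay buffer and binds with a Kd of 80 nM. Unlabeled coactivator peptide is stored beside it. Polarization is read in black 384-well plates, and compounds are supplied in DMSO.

Use the labeled coactivator peptide as the tracer. Borrowing a tracer from another partner is worthwhile when the peptide of interest binds weakly or becomes insoluble with a dye attached. Ours is soluble and binds tightly in its labeled form, so the other coregulators offer no advantage. Direct labeling also measures the very interaction we want to block.

1. Thaw the tracer, spin it, and dilute it to 10 nM. Confirm that its fluorescence is well above the buffer background, because dim samples give noisy polarization values.

2. Titrate each new batch of receptor against the tracer and fit the Kd. Keep to the construct with an exposed groove, since additional segments can mask a binding site.

3. Calculate total receptor as P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound. With f = 0.5, a Kd of 80 nM and 10 nM tracer, use 85 nM. This gives a useful signal without the excess protein that makes inhibitors look weaker.

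4. Titrate unlabeled coactivator peptide to roughly twenty times its expected inhibition constant, starting with a top concentration near 2 µM and extending it if needed. Require a sigmoidal fall toward free-tracer polarization. This shows that binding is reversible and specific, and it establishes the positive control.

5. Fit the full competitive equilibrium when reporting affinity, because the IC50 overstates the inhibition constant.

6. Check affinity once without a label, for example by calorimetry, since the dye may contribute to binding. Methods can disagree severalfold, so keep working concentrations tied to the polarization curve.

7. Repeat the controls in plates at the final DMSO concentration before screening, because solvent and plate surfaces can alter the response.

8. Confirm hits by pull-down with the coactivator, since fluorescent or aggregating compounds can change polarization without blocking the groove.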